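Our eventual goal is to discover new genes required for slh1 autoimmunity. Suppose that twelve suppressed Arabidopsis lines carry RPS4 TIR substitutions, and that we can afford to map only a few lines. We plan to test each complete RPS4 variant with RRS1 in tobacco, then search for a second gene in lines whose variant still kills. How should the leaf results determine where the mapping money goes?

A line could enter the mapping queue by two routes. Its RPS4 change might be a passenger, or the tobacco test might have missed a relevant change. Only the first route points to a new gene.

The second cannot be ignored. A38V and L101F from suppressed slh1 lines retain killing in full-length RPS4 with RRS1, while abolishing it in the isolated TIR domain. The pair can miss around a third of suppressor-derived TIR substitutions, so something like four of twelve lines could be queued without good evidence for another gene.

To expose these, build each change into GFP-tagged residues 1–250 and infiltrate it alone beside wild type, in parallel with the complete pairs. Verify accumulation at two days and read death at three.

A fragment-only failure shows lost domain autoactivity but cannot assign cause, so the spending decision needs genetics. Cross those lines to rrs1-1 and rrs1-1 rps4-21 and raise the F1 at 21°C. Stunted, high-PR1 offspring from the former and suppressed offspring from the latter place the cause in RPS4. Remove such lines from the queue before paying for mapping.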